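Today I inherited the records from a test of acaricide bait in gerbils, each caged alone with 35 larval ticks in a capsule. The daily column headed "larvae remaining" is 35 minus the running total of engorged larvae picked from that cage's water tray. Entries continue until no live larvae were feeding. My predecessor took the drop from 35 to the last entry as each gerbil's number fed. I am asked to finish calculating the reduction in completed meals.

Subtraction would worry me if these were microscope counts of attached larvae, which miss feeders, include dead ticks and tend to exaggerate efficacy. Here, however, the column falls only when someone collects an engorged larva. Each difference is already that gerbil's recovered replete count, so I will keep it.

I will average the differences for controls, C, and treated animals, T, and report 100 × (C − T) / C as the reduction in completed meals. As usual, I will show each gerbil's value, since survivors may cluster on one host.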